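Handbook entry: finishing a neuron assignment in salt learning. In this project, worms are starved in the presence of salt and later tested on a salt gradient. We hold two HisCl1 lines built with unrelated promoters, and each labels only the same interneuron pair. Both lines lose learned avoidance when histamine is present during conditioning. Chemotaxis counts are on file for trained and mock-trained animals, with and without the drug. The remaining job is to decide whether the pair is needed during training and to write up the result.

1. Check which way the specific lines came out. Normal learning in a narrow line can mislead, because other neurons may compensate or silencing may be weak. That outcome calls for a broader line with a defect, followed by HisCl1 knockdown in the candidate to see whether learning returns. Here two independent specific drivers already impair learning, so proceed with the standard analysis.

2. Confirm the expression records for both lines, since the assignment rests on their labeling the same pair reliably.

3. Verify that each line learns without histamine. A transgene that disrupts learning by itself tells you nothing about acute silencing.

4. Verify that mock-trained animals approach salt normally after histamine, and that all groups were washed and tested on drug-free plates. This separates poor learning from lingering sensory or motor trouble.

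5. Run a two-way ANOVA for each line. The training-by-histamine interaction tests whether silencing changes the effect of training.

6. If these checks pass, report that the pair is required during conditioning in this assay. No broader driver or knockdown strain is needed.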